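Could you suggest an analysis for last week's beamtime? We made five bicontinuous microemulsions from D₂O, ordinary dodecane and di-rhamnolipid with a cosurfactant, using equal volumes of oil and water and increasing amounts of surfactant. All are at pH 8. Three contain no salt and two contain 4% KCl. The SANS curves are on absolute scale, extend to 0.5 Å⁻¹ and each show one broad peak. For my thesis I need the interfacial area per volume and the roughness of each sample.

The usual approach is to fit the tail with I = Kq⁻⁴exp(−q²t²), which assumes one blurred step between oil and water. Bulky, hydrated, hydrogenous sugar headgroups probably add a third scattering level. Its extra intensity makes the roughness t too small and the area S/V too large, even in a good fit. Your salt-free samples may have no valid Porod region at all.

1. Fit each peak separately with the Teubner–Strey model for the period d and correlation length ξ. These are your firmest results, although multiple scattering can lower ξ.

2. Fix the incoherent background independently if you can, since a floating one absorbs excess signal. Subtract it and fit K and t provisionally.

3. Plot q⁴exp(q²t²)I against q and look for a plateau beyond the peak. This is the deciding test. A shoulder or rise that survives plausible changes in background and t means the model fails. Do not narrow the window to hide it.

4. Calculate Q = ∫q²I dq identically for all samples, then S/V = πφ(1−φ)K/Q. Here φ, the oil fraction of the oil-plus-water volume, is 0.5.

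5. Calculate a = (d/2)(S/V)/[φ(1−φ)]. Expect about 6–7, and suspect inflation at 8 or above. Agreement with K/(2πΔρ²) cannot exclude this, because both estimates share K.

6. Plot d against S/V logarithmically, expecting a slope of −1, and leave samples with pronounced shoulders out of the fit. Your salted samples help diagnosis, but their areas cannot replace the others.

7. With a plateau, report S/V and t as apparent, and do not read small t as a sharp interface. Without one, withhold t and omit S/V or flag it as a probable overestimate. Give d and ξ, optionally with the model-dependent S/V ≈ 14φ(1−φ)/d.

The headgroup explanation is untested, so use contrast variation before assigning any shoulder to a structure.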